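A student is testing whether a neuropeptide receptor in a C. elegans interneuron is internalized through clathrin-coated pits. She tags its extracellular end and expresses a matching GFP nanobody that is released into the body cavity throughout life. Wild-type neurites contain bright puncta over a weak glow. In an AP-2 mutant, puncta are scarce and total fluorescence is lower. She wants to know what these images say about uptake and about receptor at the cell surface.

Question 1. How does the fluorescence in these images arise?

Receptor captures nanobody at the surface and carries it inside. With no washout, uptake keeps replenishing an internal pool that can outweigh the surface pool despite quenching and degradation. Green therefore marks both present and past surface exposure.

Question 2. Does the fainter mutant have less surface receptor?

It need not. Steady-state brightness is S(1 + kT), for surface fluorescence S, internalization rate constant k and internal signal lifetime T. Suppose kT is nine. A complete block that triples S leaves only three-tenths of the original brightness. Fewer puncta and less light thus fit impaired uptake. Experimental support is narrow, covering one receptor in one neuron type with internal dominance inferred, so she must test her own case.

Question 3. How should she test it?

Her priority is to identify the dominant wild-type pool by comparing summed punctate and diffuse green. She should photobleach both pools of a directly tagged receptor: surface molecules diffuse back, whereas isolated vesicles recover poorly. Overlap with AP-2 or RAB-7 helps separate immobile surface clusters from late endosomes.

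A cytoplasmic red tag then distinguishes likely biosynthetic carriers, which are red only, from receptor that has been exposed, which shows both colors. The red channel also reveals reduced expression or retention in the cell body. She should confirm that green requires the extracellular tag and that mutants still secrete nanobody.

Next, she should quantify total green and puncta per micron separately in each genotype, then shift temperature-sensitive dynamin animals and controls together, counting puncta region by region. Disappearance supports an endocytic origin, but persistence does not exclude one. If puncta remain, she should verify the block and weigh the two-color, marker and AP-2 evidence.

Finally, she should judge receptor distribution with a direct endogenous tag, because overexpression can itself alter localization.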